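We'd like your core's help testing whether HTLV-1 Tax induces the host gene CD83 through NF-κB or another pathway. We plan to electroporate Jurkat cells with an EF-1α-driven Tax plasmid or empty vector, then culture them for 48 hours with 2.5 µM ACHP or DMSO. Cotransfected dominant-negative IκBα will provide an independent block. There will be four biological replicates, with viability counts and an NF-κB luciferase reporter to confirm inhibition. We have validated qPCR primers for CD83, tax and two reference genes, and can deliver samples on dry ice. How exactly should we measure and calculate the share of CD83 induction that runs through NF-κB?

The natural calculation compares Tax-dependent CD83 induction with and without the block, which assumes that the block leaves the amount of Tax unchanged. ACHP could kill cells or hit other kinases, but the viability counts and dominant-negative IκBα address those problems. Effects on basal CD83 are covered by treating the empty-vector cells too.

Both blocks could, however, act on Tax itself. EF-1α is much less dependent on NF-κB than the CMV promoter, and tax qPCR would reveal a transcriptional change. Neither protects against altered translation or turnover. Tax binds the IKK complex and is extensively ubiquitinated, while NF-κB controls many genes that regulate ubiquitin signaling. It is therefore a real, though uncertain, risk that inhibition lowers Tax protein while its mRNA stays level; results on this differ between labs. Every Tax-driven pathway would then weaken, the reporter would fall, and both blocks would agree on an inflated NF-κB share.

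The comparison should therefore be made at equal Tax protein. In each replicate, include an uninhibited Tax plasmid titration with total DNA held constant. Split every 48-hour harvest between RNA and a pellet for a quantitative Tax immunoblot normalized to total protein. Express CD83 on a linear scale as 2 to the power of minus ΔCt, using the mean Ct of the two references, and define induction as the Tax value minus its identically treated empty-vector value.

The share is one minus the ratio of blocked induction to uninhibited induction interpolated at the same Tax protein level. Report it separately for each block, with a confidence interval across the four replicates, as a lower estimate if reporter inhibition is incomplete. If Tax falls below the titrated range, no share can be assigned.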